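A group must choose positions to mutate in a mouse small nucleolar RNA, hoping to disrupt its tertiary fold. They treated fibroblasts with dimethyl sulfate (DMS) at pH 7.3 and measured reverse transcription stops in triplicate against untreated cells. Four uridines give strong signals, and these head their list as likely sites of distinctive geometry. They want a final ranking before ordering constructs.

The ranking depends on why those uridines react. Under light treatment, approximately:

Signal above background ∝ accessibility × chemical reactivity.

Reactivity depends on both surroundings and base identity. Cells convert certain uridines into pseudouridine, which still sequences as U but seems more susceptible to DMS. A strong band therefore need not imply special geometry, and a mutant's defect could come from losing a modification.

Separating these explanations requires an independent measurement of identity, especially since findings on this reactivity conflict. Keep all four sites in the profile, consult known modification maps, and test with the carbodiimide CMCT.

Expose about 30 micrograms of total RNA from untreated cells to 0.17 M CMCT in urea-bicine-EDTA, near pH 9, for 10 minutes. Precipitate, then hold for four hours in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Both incubations are at 37 °C. Only pseudouridine should retain adducts, giving stops absent without CMCT.

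It follows that positive sites belong on a separate list for studying modification. Clearly negative sites rank higher as candidates for unusual geometry, while those obscured by natural stops remain unresolved.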